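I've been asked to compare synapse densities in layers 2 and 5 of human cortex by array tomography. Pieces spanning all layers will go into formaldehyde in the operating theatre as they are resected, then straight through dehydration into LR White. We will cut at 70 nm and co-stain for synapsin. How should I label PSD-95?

Variation between patients is the obvious concern, but each supplies both layers. I pause longer over letting one epitope stand for a protein in human material, since a site hidden or changed by the tissue's past makes its owner seem absent. The standard clone, K28/43, loses nearly all specific labelling in autopsy cortex, possibly for that reason, and there I would screen siblings, beginning with K28/77.

But that failure belongs to tissue collected after death. Mine comes from living patients and enters LR White without osmium, exactly the conditions in which K28/43 works well. I'll use it with our ordinary titration, count puncta that adjoin synapsin and span at least two sections, and compare layers within each patient.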